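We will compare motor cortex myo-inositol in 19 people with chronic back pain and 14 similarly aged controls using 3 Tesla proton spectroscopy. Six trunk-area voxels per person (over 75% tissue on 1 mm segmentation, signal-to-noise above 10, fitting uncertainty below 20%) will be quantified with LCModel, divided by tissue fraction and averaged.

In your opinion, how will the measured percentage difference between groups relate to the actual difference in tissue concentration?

The straightforward reading is that the measured percentage difference will approximate the true difference in tissue concentration. The fitted myo-inositol signal is proportional to the amount present, and calibration factors shared by both groups cancel in a ratio.

What could undo this is a difference in how much brain the voxels contain. Cerebrospinal fluid has very little myo-inositol, so if patients had wider sulci, their raw signals would be lower even at an identical tissue concentration. For example, 80% tissue in patients against 90% in controls would produce an apparent deficit of about 11%.

The planned division by tissue fraction removes that dilution. Segmentation at 1 mm is fine relative to a spectroscopy voxel, and requiring over 75% tissue keeps the correction factor below about 1.33, so segmentation errors are not greatly amplified. Fluid contains only a few percent of the tissue concentration, so it would contribute roughly 1% of the signal in the worst accepted voxel, and less to the difference between groups. The signal and fitting thresholds exclude poor spectra, while averaging six voxels reduces measurement noise.

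Unequal tissue content is therefore adequately handled, and the straightforward reading holds. A true difference of 10% should appear as about 10% in the same direction, within the sampling uncertainty of comparing 19 people with 14.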